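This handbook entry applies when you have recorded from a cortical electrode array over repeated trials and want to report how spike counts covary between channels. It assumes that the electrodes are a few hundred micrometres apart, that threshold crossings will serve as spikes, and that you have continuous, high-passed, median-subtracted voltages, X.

1. Whiten across channels before thresholding. Shared background can survive median subtraction and cause simultaneous crossings, inflating correlations despite normal waveforms. From the covariance C = EΛEᵀ, form W = E(Λ + εI)^(−1/2)Eᵀ, with a small stabilizing ε.
2. Mark events beyond 3σ in WX, then recompute C and W from X without them, so that only background is modelled.
3. Apply the new W throughout and threshold, initially at −6σ, to count local events.
4. Confirm that ±0.5 ms coincidences approach chance while rates hold, because this procedure has had little validation.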